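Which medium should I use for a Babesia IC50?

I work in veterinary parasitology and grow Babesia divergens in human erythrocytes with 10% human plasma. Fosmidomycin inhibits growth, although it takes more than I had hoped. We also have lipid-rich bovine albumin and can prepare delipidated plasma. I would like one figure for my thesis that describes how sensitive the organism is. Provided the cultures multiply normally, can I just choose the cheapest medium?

Split each donor's plasma and measure the IC50 in whole and delipidated portions side by side before choosing. Normal multiplication cannot tell you whether media are equivalent under this drug.

Fosmidomycin blocks isoprenoid synthesis, but Plasmodium falciparum can partly compensate by salvaging prenols that it otherwise does not need. Just 10% plasma supplies enough protective lipid, probably geranylgeraniol, that delipidation lowers its IC50 roughly threefold. Evidence is limited even in that species, so treat the same behavior in Babesia as something to test.

Use several donors, keeping each separate. After extraction, dialyze away the solvent and add 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to the delipidated medium. These cannot substitute for prenols. This is a falciparum recipe, so confirm that it supports your cultures.

Put the midpoint of the delipidated series at one third of your current IC50. Pilot twofold dilutions reaching sixteenfold above and below it, and move the limits until both plateaus are visible. Then divide the whole-plasma IC50 by the delipidated IC50 for each donor and take the geometric mean.

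Next, test for salvage with 5 µM geranylgeraniol, alongside vehicle and prenol-only controls. Allow room for the IC50 to rise well over tenfold. Needing micromolar supplements for a rescue protocol does not mean that lower background levels are inert.

If a prenol kinase knockout is available for your organism, include it with a much lower drug range. A salvage-deficient line should lack rescue and barely respond to delipidation. Equal shifts in both lines would point to something else, such as solvent carryover. Without that control, keep your explanation tentative.

Finally, report every IC50 with its medium, and call none of them salvage-free. Your albumin can carry geranylgeraniol, while incomplete extraction or the erythrocytes may supply delipidated cultures. These values alone will not predict how treated animals respond.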